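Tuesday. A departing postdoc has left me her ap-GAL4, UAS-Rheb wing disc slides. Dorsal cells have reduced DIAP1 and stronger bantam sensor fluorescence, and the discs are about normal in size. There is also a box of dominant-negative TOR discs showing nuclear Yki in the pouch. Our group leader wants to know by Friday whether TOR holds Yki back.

A quick yes could invent an effect in the Rheb discs and reverse the real one in the others. Too much TOR can strip away DIAP1 and bantam, both defenses against apoptosis, while Yki output looks untouched. Too little leaves Yki nuclear and underphosphorylated, but with weaker enhancer binding and transcription. These slides would fit together neatly even if the story were false.

What I'm missing is transcription. I'll cross both genotypes to fj-lacZ, ex-lacZ and the minimal Yki-responsive diap1 reporter, with yki RNAi alongside to show what a real decrease looks like. I'll include 29°C, since ex-lacZ can overlook TOR inhibition at 25°C. If readouts still clash, I'll budget 150–200 discs per genotype for controlled Yki ChIP. The normal size also calls for active caspase staining, as death may be canceling growth.

On Friday I can say that Rheb lowers DIAP1 and bantam activity, probably independently of Yki. That "probably" leans on a small body of negative evidence, so the answer waits for my reporters.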